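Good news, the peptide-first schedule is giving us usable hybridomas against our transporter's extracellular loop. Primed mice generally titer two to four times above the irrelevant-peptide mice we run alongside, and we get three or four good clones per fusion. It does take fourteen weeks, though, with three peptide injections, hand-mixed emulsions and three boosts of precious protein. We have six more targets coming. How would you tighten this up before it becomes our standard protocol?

I'd first check whether you need the peptide stage at all. Beating irrelevant-peptide mice doesn't show that you beat protein alone, because an unrelated peptide in adjuvant can itself lower the later response by enough to explain your gap. How often that happens is unknown, so test it. Dropping the peptide stage would be your biggest saving.

On the next target, compare your current schedule, a single peptide prime, and protein alone, with about five mice each as a rough screen. To credit the peptide with raising titers, you'd also need to beat mice pretreated with adjuvant alone, with nearer ten per group. For the short version, give 50 µg of peptide on day 0 and 10 to 20 µg of protein on days 21 and 42, then bleed on day 52. Give the best mice a final dose without adjuvant around day 63 and fuse three or four days later. That takes under ten weeks, and protein alone takes under seven. If protein is the tighter constraint, try 5 µg doses, or substitute DNA or transfected cells for one boost.

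Replace hand mixing with a ready-made squalene adjuvant plus 10 to 20 µg of CpG. If free peptide primes poorly in that, return to your present emulsion, made with linked syringes and a fixed number of passes.

Priming can increase antibodies to the loop without raising the total titer, so choose the winner by serum binding to intact transfected cells versus parental cells, then by independent good clones per milligram of protein spent. Confirm it on a second target, since loops differ, and keep the long schedule for difficult ones. Freeze spare splenocytes so a failed fusion doesn't cost another immunization.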